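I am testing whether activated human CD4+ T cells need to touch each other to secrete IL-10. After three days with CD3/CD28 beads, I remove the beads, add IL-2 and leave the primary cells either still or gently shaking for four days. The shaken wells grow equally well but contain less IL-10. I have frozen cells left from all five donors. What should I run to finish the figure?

Measure activation next. Expect shaking to lower surface CD25 and ICAM-1 even with IL-2 and normal growth, so weaker activation could explain some of the missing IL-10.

Repeat in identical plates, staining at the split, 48 hours and day four. For each donor and marker, calculate log2(shaken / static intensity) across live singlets. If values are negative, attribute the IL-10 difference jointly to agitation, contact and activation, and test contact by blocking LFA-1 in still wells. Evidence is limited and labs disagree, so confirm the decrease in your cells.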